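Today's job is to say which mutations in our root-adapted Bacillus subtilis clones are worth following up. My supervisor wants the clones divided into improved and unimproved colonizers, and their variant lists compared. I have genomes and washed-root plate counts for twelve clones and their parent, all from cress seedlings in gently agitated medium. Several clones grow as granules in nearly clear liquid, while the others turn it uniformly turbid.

A washed-root count includes only bacteria that stayed attached through the wash. Aggregating Bacillus can build a coat thicker than the root itself and lose most of it in handling. I could therefore label the granular clones unimproved and dismiss exactly the mutations we want. The groups need a firmer basis, including how well each clone reaches another plant.

For every clone and the parent, I'll inoculate two batches of six or more similar seedlings, with a few extra for imaging. At 48 hours, all get the same two unhurried dips in fresh medium, however lumpy they remain. Pictures of the extras, first in the well and then after dipping, will reveal what falls off.

One batch is harvested immediately. The other supplies donors. I'll put each whole donor in new medium with a sterile recipient, note which is which, and add nothing else. They shake at roughly 90 rpm for another 48 hours before I dip and collect the recipient root.

Each collected root is measured and sonicated in 1 mL of saline until counts plateau. I'll confirm by microscopy that the granules have dispersed, and watch for chains, which also yield too few colonies. Dilution plating then gives CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

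I'll order the clones by mean log CFU/mm separately for each batch and compare them with the parent. Where the orders conflict and shedding is heavy, recipient counts get more say in the grouping, and direct counts become minimums. If labeling is possible, one-to-one competition with the parent can check the leaders. Only then will I compare variants.

I can't rescue the old numbers arithmetically, because no correction factor exists. The evidence covers just one hydroponic lineage, so my own images matter. Recipient counts also suffer rinse losses and blend donor load, dispersal, attachment and growth, so they won't identify a mutation's mechanism.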